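Anyone transfecting cells would expect plasmids mixed in one tube to be expressed together. With three or more, many cells express an incomplete set, and nobody knows why. Averaging over all cells with one marker then understates the output of the complete ones.

Anatomists may likewise expect a tracer to fill a whole pathway. In young mouse cortex, small injections into descending tracts miss the earliest-born neurons, which get assigned to the wrong class by default. Both errors equate applying a tool with reaching every target.

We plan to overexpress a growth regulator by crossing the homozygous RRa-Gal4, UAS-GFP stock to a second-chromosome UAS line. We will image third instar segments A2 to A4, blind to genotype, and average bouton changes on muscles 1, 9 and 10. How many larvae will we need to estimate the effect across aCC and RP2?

Match the parts before calculating.

| Parallel | Larval experiment |
|---|---|
| Plasmid mix or tracer | Driver |
| Incomplete or missed cells | Possibly RP2 |
| Diluted average | Mean across three muscles |

More replicates would only make a diluted estimate more precise. The particular fact to learn is that one driver-GFP copy, which this cross supplies, can label only aCC on muscle 1 in third instars. Two copies add RP2 on muscles 2, 9 and 10. So although extra DNA doesn't rescue lipid transfection, extra dosage can help here.

Build a stock homozygous for both UAS construct and driver, and cross it to the driver stock. Because findings differ between labs, check GFP against HRP staining and confirm overexpression in each neuron. Calculate sample size from that pilot, separately for aCC and RP2, using two-copy controls.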